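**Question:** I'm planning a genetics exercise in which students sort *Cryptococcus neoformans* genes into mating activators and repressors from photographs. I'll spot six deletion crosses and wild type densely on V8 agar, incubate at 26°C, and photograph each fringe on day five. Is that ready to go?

**Best answer:** Your photographs sample a changing response only at its end, and early differences can vanish or invert as responses wind down. Immunologists meet this when a macrophage dye briefly turns up in other lung cells, an episode the final harvest misses. Your missed episode could be precocious filamentation, leading students to file a repressor under activators.

A repressor mutant can make filaments by eight hours but have a thinner fringe later, possibly because it stops sooner. Not every lab sees this, so check your six. Spread diluted mixtures at equal counts on V8-coated slides, and photograph the sparse interior at about 8, 18 and 44 hours. Base the answer key on those images, marking a gene as a repressor when its deletion gives earlier and more plentiful filaments.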